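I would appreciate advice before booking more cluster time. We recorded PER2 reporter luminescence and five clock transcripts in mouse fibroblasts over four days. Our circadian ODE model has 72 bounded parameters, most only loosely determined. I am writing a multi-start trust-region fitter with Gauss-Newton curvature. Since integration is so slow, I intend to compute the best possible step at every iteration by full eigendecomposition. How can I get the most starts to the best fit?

Make a two-dimensional solve your default. Your full step is optimal only for an approximate quadratic, and it usually earns fewer successes per gradient evaluation. The suspected cause is that it leans on Gauss-Newton's errors, giving mediocre predictions that leave the radius stuck.

1. Put the square root of each parameter's distance to its downhill bound in diagonal D. Convert gradient g and curvature B to ĝ = Dg and H = DBD + diag(|g|).
2. Find −H⁺ĝ by SVD least squares, and build an orthonormal basis Q from it and ĝ.
3. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no larger than the radius, and propose DQq.
4. If that leaves the bounds, select the truncated, reflected or constrained gradient step with the best predicted decrease.

Other groups have had varying outcomes, so pilot this against your full solver from the same initial guesses before booking. Tally runs within two negative log-likelihood units of the pooled optimum, and examine both the tally and its ratio to gradient evaluations. Use your original design if it is plainly ahead.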